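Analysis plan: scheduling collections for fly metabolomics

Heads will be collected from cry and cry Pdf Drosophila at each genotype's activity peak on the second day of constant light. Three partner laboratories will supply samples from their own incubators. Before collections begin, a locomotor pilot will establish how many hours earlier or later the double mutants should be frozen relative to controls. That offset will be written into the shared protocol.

Run the pilot at several light intensities, and attach an intensity to any offset it produces. Without both CRY and PDF, flies can peak hours after controls in dim light and hours before them in bright light. An offset from one incubator could therefore send a partner to collect near the activity trough. Agreement among the sites' cry controls would offer no protection, because their timing hardly responds to brightness.

1. Allocate about 30 flies per genotype to each of 30, 300 and 1,000 lux, read beside the tubes. Hold entrainment and temperature constant, and log lamp type and, where possible, irradiance.
2. Monitor nine days of constant light. Estimate individual peaks by cosine fitting on day two. Do not extrapolate from later days, since double-mutant rhythms last only four or five cycles.
3. List rhythmicity and period by condition. More than half of the double mutants may later score arrhythmic, and their roughly two-hour shorter period makes the offset specific to the day.
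4. Subtract the control circular mean from the mutant circular mean to obtain D. The offset is ((D + 12) mod 24) − 12, with positive values meaning later collection.
5. Bootstrap flies within conditions to test whether offsets differ between intensities. Fill in extra light levels wherever neighboring offsets are nearly twelve hours apart.
6. Repeat the full pilot, allowing for two or three hours of variation between runs.
7. Choose one lamp type and intensity for all collections. Each site will confirm the timing locally, because phases vary among stocks and laboratories and lux transfers poorly between lamps.

The protocol will describe PDF loss as generally advancing or delaying activity only if all intensities agree in sign. Samples will be labeled as matched for activity, since PER peaks in these double mutants need not follow behavior.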